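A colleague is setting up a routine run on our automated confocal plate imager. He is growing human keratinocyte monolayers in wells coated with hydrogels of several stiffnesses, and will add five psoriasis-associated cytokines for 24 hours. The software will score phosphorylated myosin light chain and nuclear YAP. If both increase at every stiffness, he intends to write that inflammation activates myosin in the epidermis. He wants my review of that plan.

The run cannot support that sentence. These cytokines raise myosin light chain phosphorylation in monolayers on soft and stiff gels alike, but lower it in reconstructed human epidermis. Automated imaging only measures the monolayer response more precisely. YAP adds no confirmation, because it enters nuclei in both models, and does so in monolayers even under myosin inhibition. He should keep the plates for YAP. For the myosin claim, he should section treated and untreated stratified epidermis at 24 hours, stain for mono- and diphosphorylated light chain, and compare background-subtracted intensity per field.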